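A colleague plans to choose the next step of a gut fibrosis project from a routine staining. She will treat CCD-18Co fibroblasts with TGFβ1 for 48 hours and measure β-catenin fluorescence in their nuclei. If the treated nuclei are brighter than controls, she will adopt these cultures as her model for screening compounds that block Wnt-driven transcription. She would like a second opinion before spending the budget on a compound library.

The purchase depends on there being Wnt-driven transcription to block, and brighter nuclei cannot establish that. In this line, 48 hours of TGFβ builds up nuclear and cytoplasmic β-catenin while TOP/FOP activity fails to rise and AXIN2 mRNA falls. She could end up screening against a response her model lacks. Since results are not consistent between labs, a pilot in her own cells should decide the matter.

She should outline whole cells as well as nuclei, subtract secondary-only background from each compartment, and divide nuclear by cytoplasmic mean intensity. Comparing that ratio with same-experiment vehicle separates a shift toward the nucleus from a general increase. She should also measure AXIN2 at 6 and 48 hours. CHIR-99021 at 5 µM serves as the positive control for transcription, and APC knockdown versus non-targeting siRNA as the one for the ratio. Both must work before she trusts a negative.

If TGFβ raises AXIN2 and TOP/FOP confirms it, she can order the library and screen at the responsive time. If only brightness rises, she should build the screen around a stimulus that demonstrably activates transcription.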